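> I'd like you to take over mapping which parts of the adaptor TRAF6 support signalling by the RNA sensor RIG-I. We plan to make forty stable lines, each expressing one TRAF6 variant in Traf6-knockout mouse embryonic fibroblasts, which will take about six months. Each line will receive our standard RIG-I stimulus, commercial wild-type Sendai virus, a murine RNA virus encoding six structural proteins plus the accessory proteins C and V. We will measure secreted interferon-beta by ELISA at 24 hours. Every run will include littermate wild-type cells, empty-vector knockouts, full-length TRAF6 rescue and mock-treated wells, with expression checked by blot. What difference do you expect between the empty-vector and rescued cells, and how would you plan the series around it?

My first expectation would be less interferon-beta without TRAF6, since it helps MAVS activate signalling downstream of RIG-I. But forty variants need a wide gap between empty vector and rescue, so how secure is that gap? From background knowledge, MAVS also recruits TRAF2, TRAF3 and TRAF5, which can carry much of the signal. A 24-hour accumulated readout, amplified by interferon feedback, could narrow the difference further.

The virus matters too. Sendai C and V are known antagonists of interferon induction or action, and here they are in cells from their natural host. If they suppress the branch that TRAF6 serves, rescued cells could resemble knockouts even though TRAF6 matters to RIG-I. Could they abolish the response altogether? That seems less likely, because common commercial stocks are rich in defective genomes and induce strongly. Strong induction still wouldn't show that the TRAF6 contribution is visible.

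Would our controls sort this out? The blot catches failed expression, mock wells catch spontaneous signalling, and rescue addresses unrelated differences between fibroblast lines. However, every stimulated well gets the same virus, so redundancy and viral masking would look identical. Even a clear gap could partly reflect different viral replication, which changes the amounts of both ligand and antagonist. Transfected 5′-triphosphate double-stranded RNA would separate these possibilities, since it activates RIG-I without replicating or making viral proteins.

On balance, I expect little or only a modest reduction in empty-vector cells with the standard virus, probably too little to rank partial defects. I hold that prediction with moderate confidence, but I am sure we shouldn't stake six months on a large difference.

I would make only the empty-vector and full-length lines first, and compare them with wild-type cells using Sendai and a subsaturating dose of that RNA in the same ELISA. If both stimuli give a large, reproducible, rescuable defect, build the series with Sendai. If only the RNA does, build it around the RNA. If the RNA shows no useful gap, leave the forty lines unmade.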